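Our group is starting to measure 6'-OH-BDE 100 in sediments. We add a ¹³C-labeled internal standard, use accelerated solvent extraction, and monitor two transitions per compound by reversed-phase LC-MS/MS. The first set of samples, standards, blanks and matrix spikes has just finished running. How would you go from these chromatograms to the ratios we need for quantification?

Plan on integrating two peaks per channel. Your extraction promotes conversion of both analyte and label into an unidentified OH-pentaBDE that emerges a little sooner, so using just the familiar peak sacrifices signal and risks false negatives.

Identify the pair from the label in each run, because retention wanders with matrix. Keep native peaks that coelute and show the confirmation transition. For every injection, standards included, divide native parent-plus-product area by labeled parent-plus-product area. This presumes similar responses and may not correct fully, so report your matrix spike recoveries too.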